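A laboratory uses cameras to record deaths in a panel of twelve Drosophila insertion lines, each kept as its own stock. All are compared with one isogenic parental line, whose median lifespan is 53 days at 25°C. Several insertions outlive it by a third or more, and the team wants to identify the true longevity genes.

**What single cause could explain every hit?** The shared control could carry Nora virus, which is common, often symptomless, and can inflate comparisons by roughly 30–60%. The evidence is correlational, so clean and remeasure.

**Does a 45–60 day control exclude this?** No, healthy wild types can manage 70–90 days.

**What should the team do?** Screen all thirteen stocks by RT-qPCR. Given any positive, treat every line's embryos with 3% bleach for three minutes, rinse twice, and restore bacteria without untested feces. Retest descendants and aged cohorts, since routine handling can reinfect them.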